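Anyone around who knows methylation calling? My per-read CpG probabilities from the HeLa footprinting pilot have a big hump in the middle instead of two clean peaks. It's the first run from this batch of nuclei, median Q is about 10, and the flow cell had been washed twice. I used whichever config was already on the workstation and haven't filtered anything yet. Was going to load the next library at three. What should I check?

Check the config first, as a mismatched model is my best bet.

1. Compare the model in the log with your flow cell, kit and sampling rate. If it's wrong, recall a few thousand reads with the right one.
2. Replot mapped, primary reads above Q10, using only reference CpGs. If the hump disappears, poor reads were responsible, possibly from the worn flow cell.
3. If you footprinted with an adenine methyltransferase, split CpGs by distance from the nearest adenine. A hump mainly near adenines suggests m6A interference. If you used Megalodon's all-context model on R9.4.1, recall CpGs with Nanopolish, which tolerates m6A better. Otherwise, mask those sites. With a GpC enzyme, exclude GCG sites.

Load at three if the pore count is adequate, and save the raw signal so you can recall later. Use a fresh flow cell if quality stays poor with the correct model.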